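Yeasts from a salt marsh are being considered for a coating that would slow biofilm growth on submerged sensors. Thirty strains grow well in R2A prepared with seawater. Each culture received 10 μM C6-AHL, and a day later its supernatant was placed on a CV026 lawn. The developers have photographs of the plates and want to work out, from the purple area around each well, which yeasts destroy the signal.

Move the grown yeasts into phosphate-buffered saline (PBS) before they meet the AHL. The reason follows from how a halo forms.

Color requires that AHL survive the cells, that it survive the liquid, and that the reporter respond. Schematically, effective signal = dose × fraction spared by cells × fraction spared by liquid × reporter responsiveness.

Seawater R2A alone can abolish the response to this dose. Whether it lowers the third factor or the fourth is unsettled, so buffering is no sure cure. If either approaches zero, the product does too, and active and inactive yeasts look identical. Sterile medium incubated with AHL reveals whether this affects your batch.

Measuring the cells' contribution therefore requires a liquid that preserves the response. Grow the yeasts in R2A, pellet 0.5 mL, wash, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C beside a cell-free counterpart, verify a pH below 7.5, and plate the supernatants. If that counterpart turns strongly purple, smaller halos identify candidates for confirmation by mass spectrometry.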